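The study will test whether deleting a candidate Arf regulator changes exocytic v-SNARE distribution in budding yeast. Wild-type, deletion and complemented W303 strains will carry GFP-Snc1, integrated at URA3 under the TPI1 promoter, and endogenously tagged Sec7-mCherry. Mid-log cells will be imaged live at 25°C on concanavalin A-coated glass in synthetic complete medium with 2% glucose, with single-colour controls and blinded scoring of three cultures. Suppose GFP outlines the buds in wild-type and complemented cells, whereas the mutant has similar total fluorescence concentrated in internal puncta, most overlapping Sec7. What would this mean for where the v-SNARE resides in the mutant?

GFP-Snc1 normally travels to the bud in secretory vesicles, is retrieved by endocytosis and returns through Sec7-positive compartments for reuse. Its appearance at steady state reflects where it spends most of that cycle. A change from bud outlines to internal puncta would thus indicate redistribution, provided that the images represent the protein and the compartment comparably across strains.

Altered abundance or degradation could mimic a loss from the surface. Total fluorescence is similar, however, and all strains express the same integrated construct from the same promoter. Diversion to the vacuole would be expected to give luminal or perivacuolar signal largely separate from Sec7. Constitutive expression, temperature, glucose and concanavalin A are shared by the controls, while restoration on complementation ties the phenotype to the deletion.

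The marker merits consideration because Sec7 is itself an Arf exchange factor whose recruitment depends partly on active Arf. Deleting an Arf regulator might change the size or number of its compartments. In the supposed result, though, Sec7 still forms puncta containing a cargo that normally passes through them, which is much more simply explained by retained identity than by both proteins moving to an unrelated organelle. Single-colour controls address bleed-through, and movement between exposures would tend to reduce the overlap.

A separate early endosome might seem an alternative location, but in budding yeast the Sec7-positive trans-Golgi network also performs much of the early and recycling endosome function. Snc1 found there could be newly made or retrieved from the surface, and could build up through slower exit or faster return. Those alternatives concern the route and mechanism, and none changes the location being reported.

The result would be read, with good confidence, as a shift in the steady-state residence of GFP-Snc1 from the bud plasma membrane to predominantly Sec7-positive late Golgi or trans-Golgi network compartments, caused by loss of the candidate regulator. The planned strains and controls are sufficient for that statement.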